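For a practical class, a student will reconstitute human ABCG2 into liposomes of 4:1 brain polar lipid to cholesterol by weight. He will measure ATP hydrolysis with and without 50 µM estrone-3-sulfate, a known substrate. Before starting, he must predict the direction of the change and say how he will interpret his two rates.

**1. When does expecting a substrate to stimulate ABCG2 go wrong?**

It fails for 50 µM topotecan in nanodiscs containing brain polar lipid and cholesteryl hemisuccinate, where that transported drug decreases hydrolysis.

**2. Does that exception affect his prediction?**

No. He is using estrone-3-sulfate in liposomes, and at 50 µM it stimulates in this lipid mixture. He should predict an increase.

**3. How should he analyse the rates?**

He should divide the rate with substrate by the rate without it, and report a ratio reproducibly above one as ordinary substrate stimulation.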